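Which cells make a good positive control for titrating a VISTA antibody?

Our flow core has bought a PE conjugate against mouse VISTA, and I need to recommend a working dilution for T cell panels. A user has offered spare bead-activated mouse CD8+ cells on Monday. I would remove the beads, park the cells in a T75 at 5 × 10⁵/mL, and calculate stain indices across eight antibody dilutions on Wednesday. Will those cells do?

They should, provided you store them about six times more densely. Activated mouse CD8+ cells can express VISTA well, but it disappears from their surface within 24 hours of seeding below about 3 million per mL. By Wednesday you could have a flat titration curve and reject a perfectly good conjugate, or decide that blasts switch the protein off. Crowded cultures hold it for at least 72 hours, which covers your wait.

After removing the beads, count live cells and allow no more than 1 mL per 3 million. Use a 96-well plate, starting with 200 µL per well. A flask spreads the cells out, and nobody knows whether they need contact or something soluble. Check viability and color on Tuesday, and replace part of any yellowing medium without increasing the volume. On Wednesday, harvest immediately before staining.

The cutoff rests on a single lab's work, so check it by staining an aliquot on each of the three days with an established VISTA antibody and its isotype control. Only judge the new reagent on cells that are still positive.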